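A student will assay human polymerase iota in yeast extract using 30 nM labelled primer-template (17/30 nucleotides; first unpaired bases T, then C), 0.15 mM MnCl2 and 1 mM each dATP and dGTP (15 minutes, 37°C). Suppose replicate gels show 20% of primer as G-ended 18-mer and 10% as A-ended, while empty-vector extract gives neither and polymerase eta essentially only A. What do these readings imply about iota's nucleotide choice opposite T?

I'm looking at bands that count labelled primers ending in a particular base after 15 minutes. Without active iota, I'd expect the empty-vector result, with neither band. Eta shows that simply adding a polymerase under these manganese conditions doesn't produce the G band. So I can reasonably attribute it to iota.

Could that G really be pairing with the next C, with the T looped out? It would give the same 18-mer, so the gel can't exclude it. But slippage would have to supply half the G product just to bring direct G and A insertion level. Iota's active site is known to accommodate G opposite T readily across different sequences, so I have no reason to expect slippage to dominate. Eta also makes essentially no G product on the same template, which argues against a generally slippery substrate. Changing the C would test any residual contribution.

I also wonder about products leaving the 18-mer bands. With dGTP present, an A-ended primer can extend correctly opposite C, more easily than a mismatched G-ended one, and this would inflate the G share. To erase the preference, another 10% of all primer would need to have passed through A into longer products. None is described, and iota is distributive and tends to stall around template T, so I'd expect a smaller correction. The student should still count any 19-mer or longer bands. Extract proofreading would tend to act the other way, by removing mismatched G.

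I read this as iota inserting the incorrect G opposite T in preference to the correct A, by about two to one at equal nucleotide concentrations. G makes up roughly 67% of the single-addition products, whereas eta chooses correctly. I'd report that as an apparent preference under these assay conditions, since an endpoint at 1 mM doesn't measure relative catalytic efficiencies.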